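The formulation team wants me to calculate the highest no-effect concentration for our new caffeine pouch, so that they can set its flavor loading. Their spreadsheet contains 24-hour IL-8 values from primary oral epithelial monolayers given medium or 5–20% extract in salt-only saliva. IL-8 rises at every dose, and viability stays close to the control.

I can't derive a limit yet, because this could be the saliva's curve. Protein-free saliva in that range can raise IL-8 dose-dependently, up to roughly 15-fold, without affecting viability. That size is uncertain, so I'll request blanks at 1, 2.5, 5, 10 and 20%. Backgrounds differ by recipe, cytokine and model, so I'll pick a combination whose blank stays within preset limits of control variation. That may mean three-dimensional tissue, which seems less prone to this rise. Then we'll rerun at constant saliva, and I'll estimate the threshold from extract divided by matched blank.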